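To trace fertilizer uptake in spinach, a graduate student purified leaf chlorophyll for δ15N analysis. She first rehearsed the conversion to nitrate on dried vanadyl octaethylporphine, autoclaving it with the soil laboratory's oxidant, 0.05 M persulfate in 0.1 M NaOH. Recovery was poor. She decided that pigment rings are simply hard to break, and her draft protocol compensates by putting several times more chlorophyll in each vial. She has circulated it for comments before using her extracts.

The reagent needs changing before the sample size does. Its persulfate generates enough acid to neutralize roughly all of its hydroxide. With 0.5 M NaOH, the same oxidant concentration turns nearly all of her standard's nitrogen into nitrate, even without irradiation. Inadequate base is thus a likelier culprit than ring stability, though the mechanism has not been demonstrated. Extra pigment would leave the conversion incomplete, which can bias δ15N.

She should use 2.0 g of NaOH and 1.35 g of recrystallized potassium persulfate per 100 mL, add 1 mL to each thoroughly dried aliquot, and autoclave the tightly capped vials for 55 minutes at 120°C. A 10 nmol portion of standard should then give close to 40 nmol of nitrate above the blank.

Success with the standard will not prove complete conversion of a leaf extract. Her chlorophyll should receive six hours of UV in dichloromethane before drying, with unirradiated splits and solvent blanks processed alongside. She can abandon the lamp once both treatments give matching yields and isotope values.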